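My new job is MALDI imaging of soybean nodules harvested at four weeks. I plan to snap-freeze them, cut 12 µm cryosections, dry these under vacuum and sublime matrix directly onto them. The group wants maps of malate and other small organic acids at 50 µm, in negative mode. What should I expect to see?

Unfixed nodule sections give me pause, because they can come up empty in N-glycan imaging. The probable reason is that unanchored proteins wash off, or that the releasing enzyme cannot reach their sugars after drying. Labs' results are mixed, but for glycans I would default to formalin and paraffin, skip the water exchange after acidic retrieval to suit PNGase H+, and check a pilot.

Both explanations, however, need a step that I don't have. My sections meet no wash, and my acids are already free, so no enzyme has to find them. Paraffin processing would actually extract them.

I therefore expect ordinary metabolite maps, with an abundant acid such as malate detectable over the tissue. I'll keep the nodules frozen until cutting, dry the sections promptly, apply the matrix and image as planned.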